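When cultured cells are extracted with butanol/acetonitrile, leaving their protein aggregated on unmodified silica beads, a rapid trypsin protocol at 60 °C identifies about 25–30% more proteins than standard trypsin overnight at room temperature. Choosing that overnight digest because time allows therefore costs identifications and sequence coverage.

The usual quality measure points the wrong way. The overnight digest has fewer missed cleavages, so it looks better while identifying fewer proteins. Missed cleavages describe only the peptides that you detect, and not how many proteins you miss. Rank digests by protein and peptide identifications and sequence coverage, and treat missed cleavages as secondary.

The cause of the gap is unknown. The protocols differ in enzyme, dose, buffer, temperature and time, and the overnight one uses less enzyme (1:50 enzyme:protein, 23 °C, 14 hours). Adopt the rapid protocol as a whole, without assuming that heat alone helps or that long incubation harms.

This procedure works:

1. Per well of a 24-well plate, add 420 µL of n-butanol:acetonitrile (3:1, −20 °C), then scrape and pipette to lyse the cells. Add 80 µL of aqueous beads (400 or 700 nm) at 10:1 beads:protein. Sonicate cold for five minutes, rest on ice for five, and remove the extract on a magnet.
2. Resuspend beads carrying 100 µg of protein in 100 µL of the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
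3. Add heat-stable rapid trypsin at 1:25 and shake at 1,000 rpm and 60 °C for 60 minutes. Extending to 90 minutes adds nothing. Using 1:10 for 40 minutes gives similar depth sooner, but takes 2.5 times the enzyme.
4. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Overnight digestion works well on the urea-dissolved pellet from a methyl-tert-butyl ether extraction. That workflow identifies about 10% more proteins than the best bead digest, so consider it when depth matters most, but expect more handling and more variable metabolite measurements.

The rapid protocol's advantage is known from one cell line. It isn't established against overnight digestion at 37 °C, on carboxylate beads, or for tissue and plasma.

For cultured cells on silica beads, use the rapid protocol instead of room-temperature overnight digestion, unless your assay cannot tolerate more missed cleavages. In other settings, run it beside your usual digest on replicate samples at equal protein input. Switch if it improves identifications and coverage beyond replicate scatter. If depth is similar, choose on time and cost.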